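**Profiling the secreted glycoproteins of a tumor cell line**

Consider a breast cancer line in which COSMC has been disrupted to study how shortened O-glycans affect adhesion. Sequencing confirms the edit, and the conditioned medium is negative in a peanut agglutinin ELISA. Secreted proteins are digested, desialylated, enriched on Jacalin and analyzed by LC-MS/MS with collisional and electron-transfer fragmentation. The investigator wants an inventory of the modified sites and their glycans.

A hurried analysis would report that every site carries Tn, simply because Tn was the only glycan offered to the search engine. Any peptides bearing core 1 would go unidentified. COSMC is a chaperone for the synthase C1GALT1, and cells lacking it may still make minor amounts of core 1, which mass spectrometry can detect in samples that fail to bind peanut agglutinin.

The initial search should therefore specify two variable modifications of serine and threonine: HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da). Both must be allowed on the same peptide, up to full occupancy. Jacalin suits this purpose because it retains both structures, whereas the Tn-binding lectin VVA can bias the sample.

Residual core 1 is not a universal finding across laboratories, and its level is poorly defined. Analysts should check each preparation for precursors displaced by +162.0528 Da from all-Tn forms, confirm the m/z 366.140 oxonium ion, and localize the glycan from electron-transfer fragments.

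Where an experiment demands complete loss of core 1, the appropriate target is C1GALT1 itself, followed by verification of the glycans produced.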